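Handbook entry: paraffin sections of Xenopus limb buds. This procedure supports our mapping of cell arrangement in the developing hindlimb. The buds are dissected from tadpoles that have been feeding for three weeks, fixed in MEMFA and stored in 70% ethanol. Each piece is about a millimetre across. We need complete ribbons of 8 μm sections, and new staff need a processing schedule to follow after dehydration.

1. Clear in xylene for the usual short time, about 30 minutes, until translucent. Prolonged exposure can make tissue brittle. Overnight clearing for 12–16 hours is reported to help yolk-packed blastulae and gastrulae, possibly because yolk exchanges solvents slowly. These tadpoles have fed for weeks and used up their yolk, so that reason does not apply.
2. Infiltrate and embed on the normal schedule, since small, yolk-poor pieces take up wax readily.
3. Cut a spare bud first to confirm that it ribbons cleanly, then section the rest.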